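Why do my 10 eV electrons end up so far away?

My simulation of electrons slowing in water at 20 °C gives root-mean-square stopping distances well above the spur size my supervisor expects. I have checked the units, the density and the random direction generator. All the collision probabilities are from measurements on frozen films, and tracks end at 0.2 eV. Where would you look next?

Best answer: Suspect the frozen-film elastic data. Even with the correct isotropic treatment, they give too little direction change for liquid water, lengthening distances most below 20 eV. Resist multiplying them until 10 eV fits, because other energies will remain wrong.

Swap in elastic mean free paths derived from liquid microjets, and sample θ from their paired (dσ/dΩ)sin θ. Aim for the radiolysis value of around 7–8 nm root-mean-square at 8–14 eV, and also match photoinjection distances below 2.5 eV. Success varies among groups, so run both tests yourself.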